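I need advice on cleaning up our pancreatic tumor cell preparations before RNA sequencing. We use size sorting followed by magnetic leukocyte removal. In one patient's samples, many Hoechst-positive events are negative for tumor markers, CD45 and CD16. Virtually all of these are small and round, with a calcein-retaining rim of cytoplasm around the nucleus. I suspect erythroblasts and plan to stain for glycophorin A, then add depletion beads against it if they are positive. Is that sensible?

A hasty diagnosis of bare nuclei would send you after something these events cannot be. Bare nuclei can dominate after size sorting and leukocyte depletion, and they warrant a concanavalin A stain when unexplained DNA signals have no demonstrated cell body. Your events retain calcein in cytoplasm, which requires an intact plasma membrane. They are whole cells, so ordinary lineage staining is the right approach.

Go ahead with your plan. Stain a fresh aliquot for glycophorin A alongside your current panel, and set the gate using a control that omits that antibody. Count erythroblasts as Hoechst-positive, glycophorin A-positive cells lacking tumor and leukocyte markers. Inspect the images so that a red cell stuck to another cell is not counted. Express the result per milliliter of input blood and as a share of the nucleated background.

If erythroblasts dominate, add the beads, allowing for residual mature red cells that will compete for them. Check tumor cell recovery with a spiked sample before sequencing. Keep any cells that remain negative unclassified, since some could be tumor cells lacking your markers.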